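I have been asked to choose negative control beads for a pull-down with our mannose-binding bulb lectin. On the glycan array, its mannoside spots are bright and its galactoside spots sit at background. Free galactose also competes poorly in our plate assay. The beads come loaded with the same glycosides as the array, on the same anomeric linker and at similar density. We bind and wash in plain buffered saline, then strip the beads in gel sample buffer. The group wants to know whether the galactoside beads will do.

I should first settle what these negatives have to support. An array and a competition assay can both miss a separate pocket that encloses a sugar's anomeric hydroxyl. The linker keeps the printed sugar out, and free sugar can enter without disturbing the reporter. If I were proposing dissolved galactose as an inert control, I would need to measure its binding in solution.

Here the galactose stays attached through its anomeric carbon, exactly as on the array, and no step contains free sugar. A pocket that requires free galactose could not capture lectin on these beads. The array tested the form I will use, so I can take its answer and run an ordinary pull-down.

1. I will equilibrate equal volumes of mannoside, galactoside and linker-only beads in binding buffer. The linker-only beads will reveal sticking to the support.
2. I will block all three alike, add equal amounts of lectin, and save a sample of the input.
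3. After mixing them for the same time at the same temperature, I will collect the unbound fractions and give every tube identical washes.
4. I will heat the beads in sample buffer and run matching proportions of input, unbound and recovered protein on one gel.
5. I will quantify the bands within the stain's linear range and repeat the experiment with fresh beads. The control is suitable if galactoside recovery resembles linker-only recovery while the mannoside beads clearly retain lectin.
6. If both kinds of control bead retain much protein, I will improve the blocking and washing before interpreting anything.

I am ordering the galactoside beads. My justification will say that the lectin showed no detectable binding to this immobilised galactoside. Its affinity for free galactose remains undetermined, and nothing in this job depends on it.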